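How much of an immune response does a receptor blocker remove? To measure that for IRS661, you give comparison cells a DNA strand that supposedly does nothing. But this strand can stimulate cells, and at higher doses it inhibits them, so you underestimate the blocker. Being inactive is something a control has to demonstrate under each set of conditions.

Now let's take a budgeting problem.

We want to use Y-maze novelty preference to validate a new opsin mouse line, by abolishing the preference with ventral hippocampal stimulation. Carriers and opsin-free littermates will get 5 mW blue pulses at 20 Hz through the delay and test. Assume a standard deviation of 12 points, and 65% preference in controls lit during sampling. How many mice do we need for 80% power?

Notice that our reference value comes from one version of the sham, and we intend to use another. If the new version imitates the treatment, the groups draw together. Changing the light's timing is like raising that strand's dose, and we risk discarding a perfectly good mouse line.

In this task, light during the delay and test can drive opsin-free mice to chance, although the same light during sampling leaves their preference standing. They are probably distracted.

See what that does to the budget. You need about sixteen times the variance, divided by the squared difference. Controls at 65% give you fifteen points to abolish, or about eleven mice per group. At 55%, you need about ninety-three. At 50%, no number will do. So pilot tethered, opsin-free mice with no light and with each timing, and fix your numbers from the delay-plus-test result, going ahead only if it is clearly above chance.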